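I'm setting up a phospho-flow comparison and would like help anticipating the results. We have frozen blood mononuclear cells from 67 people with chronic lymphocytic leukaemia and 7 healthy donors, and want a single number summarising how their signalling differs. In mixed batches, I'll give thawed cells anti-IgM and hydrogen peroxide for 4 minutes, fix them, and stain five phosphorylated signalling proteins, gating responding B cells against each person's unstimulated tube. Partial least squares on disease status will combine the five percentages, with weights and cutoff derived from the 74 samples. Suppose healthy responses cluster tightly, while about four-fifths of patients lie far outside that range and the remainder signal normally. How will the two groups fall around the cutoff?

I start with the counts: about 54 patients signal abnormally, while about 13 resemble the 7 healthy donors. Four minutes suits early receptor phosphorylation, which develops over seconds to minutes while peroxide restrains phosphatases. Percentages can saturate, but the stated separation tells me that enough range remains.

Could fitting the weights and cutoff to these same samples manufacture the split? I have only five, probably correlated, predictors for 74 people. Seven donors locate the healthy mean to roughly 0.4 of a healthy standard deviation, whereas the abnormal patients lie many such deviations away. Chance would have to rival that gap to explain it. Fitting might move a few borderline people and flatter the apparent accuracy, but the main separation should survive in new samples. Seven donors do leave the exact specificity loosely estimated.

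I also wonder about the unequal groups. With disease coded as one, the normal-looking cluster would have a fitted value of roughly 13/20, or 0.65, so a default threshold of 0.5 could label everyone a patient. Here the cutoff comes from the observed scores, so placing it just beyond the healthy cluster avoids that.

I expect all seven healthy donors to sit together on one side, with about 54 patients spread well out on the other. The remaining 13 or so will fall with or close to the healthy donors, because no weighting can reliably separate responses that are the same. That gives roughly 80% sensitivity and a score that fairly summarises a real signalling difference.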